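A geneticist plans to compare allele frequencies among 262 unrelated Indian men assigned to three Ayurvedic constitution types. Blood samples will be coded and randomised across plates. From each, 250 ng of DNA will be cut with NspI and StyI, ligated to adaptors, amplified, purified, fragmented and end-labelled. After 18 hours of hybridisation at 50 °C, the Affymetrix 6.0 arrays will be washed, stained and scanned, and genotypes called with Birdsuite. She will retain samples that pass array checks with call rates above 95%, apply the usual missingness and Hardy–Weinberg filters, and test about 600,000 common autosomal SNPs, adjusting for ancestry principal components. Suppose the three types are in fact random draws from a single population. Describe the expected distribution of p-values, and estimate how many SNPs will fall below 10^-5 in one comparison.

Let's start with the null: if the types are random draws from one population, each valid test has a probability of 10^-5 of falling below that threshold. Now suppose we ended up with dozens of independent hits despite clean array checks. What could we have missed?

We might blame uneven digestion or amplification, which can shift genotype clusters and give confident but wrong calls that survive the filters. Those errors would have to track constitution type, though, and coding and randomising across plates break that link. They should mostly add noise.

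We might also suspect the test's extreme tail. With about 87 men per type, a SNP at 5% frequency contributes only about nine minor alleles per group, so the approximation is imperfect. With logistic regression this usually makes the test somewhat conservative, trimming the count without producing a flood of hits.

So we expect essentially uniform p-values, a QQ plot along the diagonal and an inflation factor near 1. In one comparison, 600,000 × 10^-5 gives about six SNPs below the threshold, perhaps slightly fewer in practice. Linkage disequilibrium leaves that mean unchanged but clusters the hits, so roughly one to a dozen would be unsurprising, and all would be false positives.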